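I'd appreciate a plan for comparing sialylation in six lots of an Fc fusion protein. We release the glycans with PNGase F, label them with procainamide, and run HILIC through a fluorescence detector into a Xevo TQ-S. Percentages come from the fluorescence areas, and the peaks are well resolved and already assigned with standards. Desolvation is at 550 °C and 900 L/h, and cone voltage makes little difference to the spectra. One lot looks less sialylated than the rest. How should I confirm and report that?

You can treat this as a routine lot comparison. Strong desolvation heat and gas are a concern when proportions come from MS areas, as in glycopeptide MRM, because sialic acid can be lost in the spray regardless of cone voltage. Your proportions are recorded by fluorescence before the glycans reach the source, and standards support the assignments. Nothing in the source can change those numbers, so leave its settings alone.

1. Prepare three independent releases from each lot, using equal protein amounts and the same reagent batches. Take a reference lot and a blank through the procedure with them.

2. Follow your established release, labeling and cleanup protocol, keeping times and temperatures identical across tubes.

3. Inject the reference first and confirm that retention, resolution and area repeatability meet your suitability limits. Make sure the largest peak is within the fluorescence detector's linear range.

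4. Run the preparations in random order, repeating the reference at intervals to reveal drift.

5. Integrate every trace with the same rules. Each glycan carries one label, so its percentage is 100 times its area divided by the total glycan area.

6. Add up the percentages of the sialylated peaks for each preparation. List singly and multiply sialylated species separately if your specification calls for it.

7. Calculate each lot's mean and standard deviation from the independent preparations. Give the difference between the suspect lot and the reference with a confidence interval, and judge it against assay precision and your acceptance range.

If the fresh preparations reproduce the gap and it exceeds normal assay variation, report that lot as having lower N-glycan sialylation. Attach overlaid fluorescence traces, and ask the manufacturing team to review its culture and purification records.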